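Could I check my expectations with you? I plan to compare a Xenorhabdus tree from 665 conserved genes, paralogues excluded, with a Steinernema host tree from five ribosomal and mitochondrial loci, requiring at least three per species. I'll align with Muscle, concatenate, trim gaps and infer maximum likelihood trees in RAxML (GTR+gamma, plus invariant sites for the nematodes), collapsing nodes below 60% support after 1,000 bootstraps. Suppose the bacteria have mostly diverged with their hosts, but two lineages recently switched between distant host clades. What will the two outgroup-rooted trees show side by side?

When a symbiont diverges with its host, each host split is matched by a bacterial split, so the two trees share a branching order. After a switch, the bacterium still carries the ancestry of its former host's symbionts. It therefore stays among those relatives in the bacterial tree, while its new host sits elsewhere in the nematode tree.

One possible concern is that maximum likelihood itself shapes the comparison. To change the answer, it would have to move a lineage across several well-supported nodes. That would take severe model failure, such as strong long-branch attraction or compositional bias. With 665 conserved genes from one bacterial genus, and rate variation modelled, this is unlikely. Another inference method might rearrange a few short branches, but would hardly create or erase a jump between distant clades.

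The more practical limit is the host tree, where five loci, some linked and some missing, give much less resolution. Collapsing nodes below 60% will probably leave some polytomies, which should be read as unresolved relationships, and conflicts with support only just above that threshold deserve little weight. This could hide a switch between close relatives. Concealing a distant switch would require the major host clades themselves to dissolve, which is much less likely.

Side by side, the rooted trees should be largely mirror images, with matching clades joined by roughly parallel association lines once the nodes are rotated to minimise crossings. Two bacterial lineages will stand out, each nested among or sister to the symbionts of its donor host clade, with a line crossing to its present, distantly related host. Because the switches were recent, each should lie close to its donor-side relatives, provided those were sampled. Pruning the two associations should restore broad congruence, although branch lengths need not match and the host tree will probably be less resolved.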